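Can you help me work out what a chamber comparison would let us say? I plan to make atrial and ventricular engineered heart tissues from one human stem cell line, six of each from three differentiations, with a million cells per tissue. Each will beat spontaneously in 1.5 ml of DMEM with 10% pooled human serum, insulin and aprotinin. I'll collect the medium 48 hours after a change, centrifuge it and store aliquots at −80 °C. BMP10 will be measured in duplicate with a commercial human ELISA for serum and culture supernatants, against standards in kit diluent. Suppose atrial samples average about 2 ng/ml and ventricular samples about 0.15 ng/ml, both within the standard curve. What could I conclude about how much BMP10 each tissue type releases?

Let's write down what is in each well. Our standards contain BMP10 in kit diluent, while our samples contain whatever the tissue released plus 10% human serum. We have no horse serum in this medium, so horse proteins aren't a concern, but BMP10 circulates in human blood and this kit is built to detect it.

How much would matter? Serum at 1.5 ng/ml would supply the entire ventricular reading after tenfold dilution. Circulating levels are roughly of the order of a nanogram per millilitre, depending on the assay, so that is quite plausible. Being within the standard curve tells us nothing about the source.

We might hope that the shared medium cancels, and it does in a difference, but it doesn't in a ratio. With a background of 0.10 ng/ml, we get 1.90 over 0.05, or 38-fold. With 0.15, we have no detectable ventricular release at all. Serum could also alter assay recovery, though hardly enough to erase the gap between chambers.

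So we can conclude that atrial tissues release substantially more, about 1.85 ng/ml extra, or roughly 2.8 ng net per tissue over 48 hours. We cannot say that ventricular tissues release 0.15 ng/ml, or any at all, and the apparent 13-fold ratio is probably an underestimate. We should incubate complete medium from the same serum lot for 48 hours, ideally with cell-free gels, process it identically and subtract it, checking spike recovery in that medium. If the ventricular samples match this blank, we report no detectable release.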